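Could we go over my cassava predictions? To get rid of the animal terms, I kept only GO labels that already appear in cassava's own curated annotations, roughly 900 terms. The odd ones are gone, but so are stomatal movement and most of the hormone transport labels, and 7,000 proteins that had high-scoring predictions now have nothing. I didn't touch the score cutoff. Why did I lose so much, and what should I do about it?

Your filter is too strict. Cassava's curated annotations record the small part of its biology that has been studied, so those 900 terms omit many things it certainly does, including stomatal movement. Any protein whose predictions all fell outside the list was left empty, regardless of score.

Go back to the unfiltered predictions, keep your cutoff, and build the whitelist from experimentally supported annotations across green plants, including Arabidopsis and rice. Add plant-only terms, then all ancestors through is_a and part_of. Exact matching without ancestors may have worsened your losses.

Use the GO taxon constraints for cassava (NCBI taxon 3983) to flag conflicts for review, with matching ontology and constraint releases. Deleting everything beneath a forbidden term can remove real plant biology, because some plant terms sit under parents defined around animals. Keep those that describe real plant processes. The constraints are also incomplete, so review any surviving animal terms and keep a short list to hide from outputs.

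Replace each prediction outside the whitelist with its most specific allowed ancestor along every upward path, so that proteins retain broader terms. Record the original and treat the replacements as hypotheses.

Then check that stomatal movement and hormone transport return, and count how many of the 7,000 proteins recover. Inspect the domains of a few that remain empty, since they may have had only inappropriate predictions, or a valid function you need to add by hand.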